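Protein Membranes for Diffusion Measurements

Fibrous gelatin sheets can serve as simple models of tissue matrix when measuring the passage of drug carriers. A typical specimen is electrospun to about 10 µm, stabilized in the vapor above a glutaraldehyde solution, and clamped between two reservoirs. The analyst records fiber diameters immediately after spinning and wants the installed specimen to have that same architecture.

Direct exposure risks swelling and merging the fibers, since water evaporates along with the aldehyde. Weaker solutions sacrifice stability. The gelatin is therefore deposited on a polyvinylpyrrolidone fiber mat about 175 µm thick, and the pair is sealed over 25% glutaraldehyde for 90 minutes under fume extraction. The underlayer slumps into a film without engulfing the gelatin, whose diameter is preserved. It supports clamping and afterward dissolves in water. Moisture uptake is the presumed explanation, and the benefit remains unquantified, so micrographs should be compared against gelatin treated alone.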